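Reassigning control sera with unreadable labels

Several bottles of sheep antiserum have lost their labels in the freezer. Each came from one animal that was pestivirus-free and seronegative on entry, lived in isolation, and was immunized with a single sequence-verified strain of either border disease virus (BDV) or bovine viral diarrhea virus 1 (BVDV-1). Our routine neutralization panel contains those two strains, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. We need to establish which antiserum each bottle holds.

1. Titrate every bottle against the routine panel in the same run. Both possible immunizing strains are already included, so each serum will meet its own virus under identical conditions.
2. Leave the CSFV coverage as it is. Genotype 2 strains are needed for sheep of unknown exposure, in which antibodies to a CSFV-related ovine pestivirus can react weakly with Alfort/187 and pass for BDV. These donors began seronegative and met one verified virus in isolation, which removes that possibility.
3. Dilute to endpoint, and include cell controls, a negative serum and virus back-titrations. A truncated series or an incorrect virus dose would distort the comparison.
4. Divide each bottle's highest titer by its second highest. Assign it to the leading virus if the ratio is at least four, since twofold differences fall within ordinary assay variation.
5. Repeat any closer result, and retire the bottle if it remains ambiguous. A control serum is useful only when its identity is secure.
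6. Relabel with freezer-grade labels and record the titers, so that the assignment can be traced.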